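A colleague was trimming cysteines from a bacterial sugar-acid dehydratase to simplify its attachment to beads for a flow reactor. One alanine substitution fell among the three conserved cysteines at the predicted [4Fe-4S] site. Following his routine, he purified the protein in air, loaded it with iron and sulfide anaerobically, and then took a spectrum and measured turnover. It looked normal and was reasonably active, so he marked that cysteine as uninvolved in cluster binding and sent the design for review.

The design should wait, because every measurement followed cluster loading. In some enzymes, that step restores nearly all the color and over half the activity despite a missing ligand, concealing poor cluster retention. He should check his by comparing A410/A280 with the parent enzyme's immediately after parallel purifications, then again after identical loading and desalting. A gap that closes points to a weakened site. He should also remove the three cysteines singly, pairwise and together, verify folding, and look for deepening losses, with the triple as his provisional cluster-free baseline.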